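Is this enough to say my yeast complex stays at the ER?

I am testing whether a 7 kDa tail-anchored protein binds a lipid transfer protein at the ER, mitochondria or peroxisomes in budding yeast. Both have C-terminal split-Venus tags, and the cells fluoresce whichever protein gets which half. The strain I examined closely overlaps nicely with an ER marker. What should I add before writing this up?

The natural first move is to photograph more cells of that strain and calculate the overlap. That measures one construct pair precisely, but cannot reveal a destination its tags have blocked. Your reciprocal strain could be equally bright at another organelle.

Put each of the three markers into both strains and compare all six, alongside negative and single-color controls. Keep their colocalization scores separate across three experiments.

Then build both pairings with the small protein tagged at its N terminus. This is especially important for you, because tail-anchored proteins carry targeting information in the C-terminal membrane segment and neighboring residues. Choosing the shorter Venus fragment does not guarantee that this region stays accessible. Also compare native or weak expression with stronger expression, since abundance can alter sorting, and examine each protein alone with intact Venus.

Describe every configuration in the paper. If one lacks a compartment, mutate the suspected signal in the N-terminal fusion and see whether that same compartment disappears, which would support masking. Before claiming "ER only," seek evidence from untagged protein.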